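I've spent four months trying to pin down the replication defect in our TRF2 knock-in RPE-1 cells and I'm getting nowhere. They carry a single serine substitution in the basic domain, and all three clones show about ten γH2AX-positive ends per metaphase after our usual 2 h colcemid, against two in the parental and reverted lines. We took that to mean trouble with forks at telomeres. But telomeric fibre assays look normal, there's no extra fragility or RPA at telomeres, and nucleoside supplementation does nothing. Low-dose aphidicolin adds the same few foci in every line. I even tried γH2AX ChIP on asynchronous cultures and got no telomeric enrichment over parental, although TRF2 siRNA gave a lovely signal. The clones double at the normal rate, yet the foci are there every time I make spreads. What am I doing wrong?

My best bet is that the damage arises in mitosis, probably during the colcemid block, and that your replication results are right. Every positive result comes from arrested cells, whereas only a few percent of your ChIP sample was mitotic. Prolonged arrest deprotects even normal telomeres through Aurora B, involving phosphorylation of TRF2's basic domain, t-loop opening and ATM signalling. That normally takes about four hours, which is why two-hour foci are read as inherited from interphase. But a single basic-domain substitution can apparently shorten the lag, while a normal half-hour mitosis may be too brief to affect growth.

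This depends on the allele, so first score γH2AX with telomere FISH in untreated interphase nuclei from mutant, parental and reverted cells, about 45 each in three repeats, with TRF2 siRNA as the positive control. Normal counts in the mutant would point to accelerated mitotic deprotection, while an excess means some foci may be inherited.

Then time it. Shake off and discard existing mitotics, add 100 ng/ml colcemid, and collect at 30 minutes and 1, 2, 4 and 6 hours, alongside a drug-free shake-off. Cytospin, stain the same way, and score 30 to 50 metaphases each, blind. I'd expect the mutant to start near parental and climb faster. If yields are poor, enrich by releasing from palbociclib.

If it climbs, repeat the two-hour block with an Aurora B inhibitor, such as 2 µM ZM447439. Include 10 µM MG132 in both treated and control samples, or the inhibited cells may slip out of mitosis. Loss of the excess foci would support this mechanism, though your mutation might bypass the kinase. Next compare alanine and phosphomimetic substitutions. Opposite effects support phosphorylation, while matching defects may only mean the residue tolerates neither change.

If the excess is already there without colcemid, the telomeres may open at mitotic entry or carry damage in from late G2, which unstaged nuclei could hide. Fix untreated cells on coverslips and compare telomeric foci in cyclin B1-positive G2 cells and mitotic cells. Use γH2AX, since 53BP1 isn't recruited in mitosis. Only an excess in G2 or earlier would send me back towards replication or end processing.

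Your working ChIP also offers an independent check, so repeat it on colcemid shake-off cells. I'd pause the fibres meanwhile. Those four months of negatives could be the controls for a mutant that separates TRF2's mitotic role from its replication role.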